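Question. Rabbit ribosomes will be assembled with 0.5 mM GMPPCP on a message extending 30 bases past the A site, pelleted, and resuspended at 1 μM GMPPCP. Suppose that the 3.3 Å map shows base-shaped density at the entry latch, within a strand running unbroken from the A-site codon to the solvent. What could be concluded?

Model answer. Base-shaped density in a sample once exposed to concentrated nucleotide raises the possibility of a reagent standing in for a natural ligand. That requires an available site. With a truncated message, the latch is empty, and its stacking surfaces and positive charges can probably hold GMPPCP even after pelleting and dilution.

This message, however, is long enough to fill the channel, and the strand can be followed from the codon through the latch and out. The site is therefore taken, and a free nucleotide could not account for a continuous backbone.

The ordinary conclusion stands: the density is mRNA passing through the latch. Build it as RNA, extending outward from the codon and naming bases only where the register is secure. No GMPPCP omission control is needed for this assignment.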